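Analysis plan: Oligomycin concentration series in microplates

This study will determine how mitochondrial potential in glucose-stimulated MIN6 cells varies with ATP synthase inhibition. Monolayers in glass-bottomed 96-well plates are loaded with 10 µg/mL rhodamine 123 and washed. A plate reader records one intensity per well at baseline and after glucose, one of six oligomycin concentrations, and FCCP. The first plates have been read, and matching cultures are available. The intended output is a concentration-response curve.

**Rationale.** Well totals will not serve as the endpoint. Like whole-cell averages, they contain far more mitochondrial than cytosolic light. Oligomycin can reduce mitochondrial emission at unchanged potential, so even a smooth, replicable curve with normal FCCP controls could be spurious. We will test for this in our own cells.

**Primary endpoint.** Matching wells will undergo the same additions on a microscope that resolves nuclei and mitochondria. Each series will be spatially high-pass filtered and maximum-projected through time to locate nuclear zones untouched by mitochondria. Their unfiltered, background-corrected intensity, divided by baseline, will stand for cytosolic dye. The endpoint is the oligomycin plateau minus the glucose plateau, with negative values indicating hyperpolarization. Zones must brighten in 1 µM FCCP.

**Decision rule.** Filtered mitochondrial and whole-cell intensities will be tracked at every concentration. Where both decrease without a nuclear decrease, no hyperpolarization will be scored. Conditions lacking images will remain uninterpreted.

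**Reporting.** The curve will be labeled semiquantitative. A flat curve will not be taken to show that ATP synthesis is absent.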